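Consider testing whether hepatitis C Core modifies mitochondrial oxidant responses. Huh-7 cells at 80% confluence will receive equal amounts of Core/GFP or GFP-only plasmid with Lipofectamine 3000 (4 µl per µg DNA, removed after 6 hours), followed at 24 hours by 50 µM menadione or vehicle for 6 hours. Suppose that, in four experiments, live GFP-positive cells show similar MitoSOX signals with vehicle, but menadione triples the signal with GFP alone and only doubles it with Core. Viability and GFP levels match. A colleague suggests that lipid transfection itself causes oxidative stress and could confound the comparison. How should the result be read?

Let's draw the four groups and mark what they share. All receive the same lipid, DNA dose and 18 hours of recovery before treatment. Transfection can cause oxidative stress, but to explain this result it would have to differ between plasmids enough to halve the menadione-induced increase. We have matching GFP, viability and vehicle signals, which argue against unequal delivery, selective death or a raised baseline shrinking the fold change. Shared stress might influence how strongly both groups respond, but the difference still tracks Core. Untransfected cells would describe that background without being necessary for this comparison.

Next we ask what MitoSOX reports. Its accumulation depends on mitochondrial membrane potential, so less signal could mean less dye uptake. Similar vehicle signals make a large resting difference unlikely. We would need substantially greater depolarisation specifically with Core plus menadione, which nothing here suggests, although we would check potential before claiming a particular effect on superoxide production.

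We can therefore read the result as Core blunting the menadione-induced MitoSOX response in live, transfected Huh-7 cells, from threefold to twofold. That is about a third less final signal, or half the rise above baseline. The GFP-only control already addresses the colleague's concern.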